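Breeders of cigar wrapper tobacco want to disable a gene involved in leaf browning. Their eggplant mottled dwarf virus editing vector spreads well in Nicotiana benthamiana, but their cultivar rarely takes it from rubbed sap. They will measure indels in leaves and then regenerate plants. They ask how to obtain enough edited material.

Make the cultivar the rootstock, graft N. benthamiana on top, heal for seven days, and inoculate the scion. Indels accumulate where virus reaches, and rootstocks seem to become more thoroughly infected. Expect roughly triple the editing of tobacco placed on top, despite a shoot's pull on phloem sap. Evidence is limited, so check both orientations in your cultivar.

Leaf reads count infected cells, whereas regeneration apparently favors uninfected ones. The edited fraction of plants is thus about half the leaf frequency, and shoots needed equal plants wanted divided by that fraction, plus a margin.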